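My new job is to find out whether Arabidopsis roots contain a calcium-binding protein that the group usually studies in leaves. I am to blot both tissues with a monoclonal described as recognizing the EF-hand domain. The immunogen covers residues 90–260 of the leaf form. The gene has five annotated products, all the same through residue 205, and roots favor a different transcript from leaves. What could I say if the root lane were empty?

Writing "absent from roots" could mistake an unrecognized isoform for missing protein. My immunogen runs into the alternatively spliced tail. A fly Mmp1 monoclonal misses an isoform in that situation, so I face the same risk, although mine need not be leaf-specific.

I will group identical proteins, ignoring their names, and align each with residues 90–260. A complete match should be recognized. If the root form matches only partly, alignment cannot decide, so I will express it separately with a tag. If only the tag is detected, I will blot roots with an antibody raised entirely against shared sequence.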